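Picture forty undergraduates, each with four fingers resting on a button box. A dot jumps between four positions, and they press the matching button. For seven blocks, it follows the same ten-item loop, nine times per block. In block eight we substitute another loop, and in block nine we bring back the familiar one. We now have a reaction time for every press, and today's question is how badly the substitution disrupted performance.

Work loop by loop, and measure the first jolt separately. People start adapting within two or three loops, making block eight faster, and need about as long to readjust, making block nine slower. Comparing whole blocks therefore probably squeezes the effect from both ends.

Using correct-response medians, subtract block seven's last two loops from block eight's first two. That's initial cost. Early minus late block eight gives adaptation. Block nine shows recovery, so its first three loops never count as baseline. These windows rest on thin eye-tracking evidence, so always plot your own curve.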